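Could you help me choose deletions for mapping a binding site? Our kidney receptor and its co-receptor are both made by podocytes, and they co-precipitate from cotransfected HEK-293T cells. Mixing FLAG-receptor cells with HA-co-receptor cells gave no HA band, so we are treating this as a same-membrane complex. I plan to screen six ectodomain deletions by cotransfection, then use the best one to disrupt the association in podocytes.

Revisit the same-membrane assignment before ordering deletions. Your receptor might capture a neighbour's co-receptor only when its own cell also carries co-receptor, as podocytes do. Your mix omitted that arrangement.

Co-culture cells expressing FLAG-receptor plus Myc-co-receptor with cells expressing HA-co-receptor. Precipitate FLAG and blot for HA, which only neighbours supply. Compare against no-bait, empty-vector-neighbour and pooled-lysate controls. Evidence for this behaviour is limited, so let that experiment decide. If HA exceeds the controls, screen your deletions in this format too, because cotransfection cannot tell you which arrangement a deletion disrupts.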